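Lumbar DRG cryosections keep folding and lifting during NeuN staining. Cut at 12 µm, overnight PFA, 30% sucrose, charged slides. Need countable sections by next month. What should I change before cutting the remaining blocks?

My first change would be longer drying, since poor initial adhesion is the usual cause. Dry sections for one to two hours at room temperature, or 30 to 60 minutes at 37°C, on fresh Superfrost Plus slides. Dry them again after freezer storage.

- If they lift during staining, postfix the dried slides in 4% PFA for 10 minutes. Stain flat, use 0.1% Triton, and pipette washes beside the tissue without shaking.
- If you use heat retrieval, try omitting it. NeuN usually works without it, and citrate at 70 to 80°C is gentler if needed.
- If folds appear during cutting, equilibrate blocks for 30 minutes at about minus 20°C, fit a new blade, and collect onto room temperature slides.
- If tissue separates from the OCT, suspect residual sucrose. For any unembedded ganglia, let them sink, blot them, and soak in OCT for 30 minutes before freezing.

Overnight fixation can reduce adhesion, so use one to two hours for future ganglia. Your existing blocks should still be usable.

Try one spare block this week, inspecting after each step, and include gelatin-coated or Superfrost Plus Gold slides. If lifting persists, stain 30 to 40 µm sections free-floating in mesh inserts and count from confocal stacks. Settle on one thickness before cutting the rest, because it affects counts.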